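A centimetre of catheter under a mouse's skin becomes plugged with tissue and immune cells. Bacteria within can survive an otherwise active antibiotic, probably because little drug enters. Splitting the tube before implantation can expose the drug's effect. Surrounding a container with an agent does not ensure that its contents are treated.

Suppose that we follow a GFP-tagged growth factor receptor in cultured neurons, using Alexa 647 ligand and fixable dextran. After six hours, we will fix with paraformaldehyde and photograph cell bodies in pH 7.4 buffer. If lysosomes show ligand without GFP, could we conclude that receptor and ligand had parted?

The cases line up as follows.

| Catheter | Neuron |
|---|---|
| Antibiotic | Neutral buffer |
| Plugged tube | Fixed membranes |
| Bacteria survive | Acid may persist and dim GFP |
| Drug seems inactive | Receptor seems absent |

Separation could thus be an illusion. Permeabilization can reveal hidden lysosomal GFP in fixed endothelial cells, but acidity is only the suspected reason, and neurons may differ.

Before attributing missing GFP to recycling or degradation, permeabilize at neutral pH. Unlike the catheter, the cell is opened after the biology has finished. Treat one fixed set with 0.25 mg/mL saponin in neutral PBS for 20 minutes, and compare it with an untreated set, keeping the dextran marker and imaging settings constant. GFP that appears only after saponin would show that the tag did reach lysosomes.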